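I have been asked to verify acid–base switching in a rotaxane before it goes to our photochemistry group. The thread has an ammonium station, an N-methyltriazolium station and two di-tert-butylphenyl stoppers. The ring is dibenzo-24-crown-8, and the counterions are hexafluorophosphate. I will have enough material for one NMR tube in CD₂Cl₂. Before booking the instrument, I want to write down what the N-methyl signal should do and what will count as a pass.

The normal prediction is that the methyl moves upfield when the ring reaches the triazolium. Is there any reason to depart from it? The direction reverses when the crown carries an amide-linked zinc tetraphenylporphyrin, and a working switch then shows a downfield methyl. That reversal disappears without the substituent. My ring is plain dibenzo-24-crown-8, with no porphyrin attached to shield or deshield anything, so the normal prediction stands.

I will start by recording the protonated sample and referencing it to the residual solvent signal. I need to assign the N-methyl singlet, the triazolium C–H, the CH₂ beside the triazolium and the CH₂ groups flanking the ammonium.

Next I will add enough base to deprotonate the ammonium, mix well and record again at the same temperature. For each signal I will subtract the starting shift from the new one. The methyl should give a negative number.

The rest of the routine assignment should agree with it. I expect the triazolium C–H to go downfield by about 1.5 ppm and its neighbouring CH₂ by about 0.7 ppm as they hydrogen bond to the crown. The CH₂ groups at the former ammonium should go upfield by about 1.2 ppm as that site loses its charge and the ring.

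Finally I will add acid to the same tube and take a third spectrum, looking for the signals to come back close to where they began. If they disagree or do not return, I will hold the batch and check the additions and assignments.

One tube and three spectra will cover it. I am entering “methyl upfield with base, restored with acid” as my prediction, and I will release the compound if it does that and the station signals agree.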